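An immunologist would naturally assume that if filling a gap in HIV's sugar coat blocks an antibody, the antibody was aimed at that gap. But in the BG505 envelope, restoring the sugar at position 289 also blocks antibodies to a neighbouring site. The gap gets credit for both responses.

A yeast biologist removes the lysines from GFP so that chains stalled on ribosomes escape disposal and can be watched aggregating. Yet lysine-free GFP accumulates poorly, possibly because it misfolds, and plain extracts show no aggregates. One error inflates a signal and the other hides it, but each edit does more than its designer intended.

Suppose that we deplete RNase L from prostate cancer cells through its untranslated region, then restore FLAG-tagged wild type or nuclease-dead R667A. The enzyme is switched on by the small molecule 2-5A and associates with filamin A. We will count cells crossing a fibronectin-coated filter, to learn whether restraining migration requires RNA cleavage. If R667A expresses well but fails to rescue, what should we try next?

Once again we would be trusting an edit to do exactly one thing. A protein's jobs depend on shared structure, so they can be lost together. R667A corresponds to the added sugar or the missing lysines, and cleavage is the intended casualty. The unintended one may be partner binding, although that is unproven. Unlike the scarce GFP, this mutant looks healthy on a blot, so we would confidently declare cleavage essential.

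In fact Y312A, which binds the activator poorly and is inactive in cleavage assays, restrains migration like wild type. No analogy could have told you which mutant would do that, so you need to disable the enzyme by different mechanisms, in different domains.

Express Y312A beside R667A at matched levels. Transfect 2-5A, measure ribosomal RNA cleavage, and tabulate activity against rescue. One verified inactive variant that rescues outweighs those that fail. Because Y312A keeps its catalytic site, check it for residual cleavage in these very cells.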